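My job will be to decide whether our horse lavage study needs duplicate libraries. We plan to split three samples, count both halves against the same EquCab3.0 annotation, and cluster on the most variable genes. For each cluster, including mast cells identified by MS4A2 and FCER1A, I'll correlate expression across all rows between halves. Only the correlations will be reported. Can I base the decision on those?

I'll be using a matrix whose gene names aren't all dependable. A misnamed gene keeps its counts but changes its apparent meaning. That may well occur here, because tryptase seems to be called RET in this reference. Anyone hunting for tryptase would need to spot that oddity among the mast cell markers and verify its protein.

To do harm, though, the wrong name has to be interpreted or matched to something outside the matrix. My calculation does neither. Variable gene selection, clustering and correlation use the numbers, both halves share the same rows, and I recognise mast cells by other genes. Renaming RET would leave every coefficient identical. I'll use the matrix as supplied and judge the need for duplicates from how closely the halves agree.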